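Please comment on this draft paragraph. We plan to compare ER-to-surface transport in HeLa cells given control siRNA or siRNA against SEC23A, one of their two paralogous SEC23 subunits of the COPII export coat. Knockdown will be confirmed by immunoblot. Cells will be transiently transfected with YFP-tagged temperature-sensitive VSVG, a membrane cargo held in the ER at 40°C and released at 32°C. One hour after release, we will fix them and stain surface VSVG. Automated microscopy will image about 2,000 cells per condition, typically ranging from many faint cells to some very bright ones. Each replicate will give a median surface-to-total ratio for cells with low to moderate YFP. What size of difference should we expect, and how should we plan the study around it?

Let's start with what the knockdown actually changes. It removes much of SEC23A but leaves SEC23B, so these cells probably have a smaller supply of working coat. From what I know of the paralogs, they are largely interchangeable, and I have no reason to think VSVG needs SEC23A specifically. The immunoblot can therefore look excellent while export looks normal.

What else could separate the conditions, or hide a separation? Both get siRNA, plasmid and the same temperature shift, so handling should cancel. Dividing by total YFP deals with modest differences in expression, provided transport is proportional to the amount of cargo. The one-hour point could miss a brief delay, although surface delivery is usually still rising then, so I wouldn't redesign the timing.

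That assumption of proportionality bothers me, though. A smaller coat supply matters most when demand approaches capacity, and the 40°C block stores up cargo for release all at once. A faint cell may clear its small load comfortably with SEC23B. A bright cell may form a queue, and it should do so at a lower load after knockdown. By keeping only low to moderate YFP, we would select the cells best able to tolerate the loss. Simply pooling everyone wouldn't solve that, since the many faint cells would dominate the median.

There is a fair reason to distrust very bright cells, because overexpression can stress the ER and slow transport by itself. But control cells of equal brightness give us the comparison for that, as long as the detector isn't saturated.

So I expect little or no difference in your proposed median, perhaps ten percent or less. I'm fairly confident that it will be small, and less sure that a deficit will emerge at high load. Keep the bright cells and make the planned comparison the ratio across matched YFP bins, with independent transfections as the replicates. Pilot this alongside a combined SEC23A and SEC23B knockdown, which should show a clear block, and size the full study from the variation you see there.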